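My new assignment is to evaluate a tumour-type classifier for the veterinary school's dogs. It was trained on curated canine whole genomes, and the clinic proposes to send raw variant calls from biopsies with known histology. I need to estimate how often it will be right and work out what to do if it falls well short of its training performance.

My first instinct would be to blame a shortfall on errors scattered everywhere, but that could make me skip a very effective fix. For one attention network on one whole-genome pipeline, a single artefact, false thymine-to-guanine calls in guanine repeats, causes so much harm that removing it closes about four-fifths of the gap to filtered accuracy. That does not tell me whether our canine pipeline has a dominant artefact, so I will test it.

I will lock the model and score the same dogs on raw and fully filtered calls. Next I will rank substitutions and contexts by their excess over the canine training data. I will strip out only the top class's failed calls and score again.

If most of the gap disappears, that exclusion becomes permanent. If it remains, I will try other classes and then fall back on broad filtering, without assuming that scattered errors are harmless. Poor filtered accuracy would send me to surviving artefacts, mutation burden and cohort differences such as breed. Whichever way it goes, the clinic will get predictions from fully filtered calls.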